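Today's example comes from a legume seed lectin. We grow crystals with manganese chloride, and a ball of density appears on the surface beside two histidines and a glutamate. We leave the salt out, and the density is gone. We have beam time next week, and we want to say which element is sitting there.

Most people would check the manganese edge and stop. Yet a jump there leaves room for plenty of zinc, which arrives uninvited and generally binds more tightly. Needing manganese salt does not rule that out. So list the crystal's metals by X-ray fluorescence, then collect anomalous data on one crystal below and above every candidate's edge, always including zinc. Use 6.50 and 6.60 keV for manganese, and 9.60 and 9.70 for zinc. Divide each site peak by the mean sulfur peak. If that ratio jumps at both edges, you have a mixture.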